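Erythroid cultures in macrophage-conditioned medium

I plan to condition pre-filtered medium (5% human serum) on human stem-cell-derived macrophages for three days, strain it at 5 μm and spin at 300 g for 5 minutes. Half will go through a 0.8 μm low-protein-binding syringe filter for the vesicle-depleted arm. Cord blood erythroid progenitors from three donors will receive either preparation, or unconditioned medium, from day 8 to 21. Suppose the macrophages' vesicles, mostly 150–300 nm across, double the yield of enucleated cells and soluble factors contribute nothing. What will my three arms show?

Imagine that all three donors agree, the unconditioned cultures behave normally, and you conclude that soluble factors are responsible because filtration left the benefit intact. Under your premise that conclusion would be wrong, and the step none of the arms checks is whether the filter removed the vesicles.

The 5 μm strainer and 300 g spin remove cells and large debris while leaving 150–300 nm vesicles in suspension, as intended. But the 0.8 μm pores are still roughly three to five times wider than those vesicles, and a low-protein-binding membrane minimises capture by adsorption. Some aggregates and unusually large vesicles will be retained. To abolish the effect, though, the filter would have to remove most of the active material, which would take extensive aggregation or clogging. Neither is likely in clarified medium, so passage of most vesicles is the expected outcome.

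Your two conditioned arms will therefore both give about twice the enucleated cell yield of unconditioned medium, with perhaps a slight reduction after filtration. That would look like a soluble effect even though vesicles account for all of it.

To get a real depleted arm, spin at about 100,000 g for a couple of hours or use a membrane with pores well below the vesicle size, and process unconditioned medium identically, since serum brings its own vesicles and lipoproteins. Confirm depletion before starting the cultures with a vesicle marker such as CD63 or CD81 alongside particle counts, because lipoproteins can dominate the counts. Then include an arm in which the recovered vesicles are added back. If your premise holds, depleted medium will fall to the unconditioned yield and the add-back will restore most of the doubling.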